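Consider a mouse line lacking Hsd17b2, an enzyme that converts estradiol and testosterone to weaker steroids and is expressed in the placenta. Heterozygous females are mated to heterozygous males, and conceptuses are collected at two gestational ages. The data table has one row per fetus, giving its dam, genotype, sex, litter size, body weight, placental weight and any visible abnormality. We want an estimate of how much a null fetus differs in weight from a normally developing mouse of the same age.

Start with what determines a weight. At one age, leaving aside sex and litter size, write

weight = μ + G + S + L + e.

Here μ is the normal mean, and G is the effect of the fetus's own genotype, which is zero for wild types. S is the shared effect of having carrier parents and mutant neighbors. L and e are random litter and individual deviations.

1. Take expectations within the intercross. Nulls average μ + G + S, and wild types average μ + S.

2. Subtract. The difference is G, whereas the departure from normal is G + S. If G is zero, littermates look alike however stunted they all are.

3. Notice that μ and S occur together in every intercross fetus, so no number of extra intercross litters can separate them. We need pregnancies in which S is zero, which means wild-type × wild-type matings. These must be concurrent, from the same colony, and matched for age and parity, or other differences will enter S.

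4. Call the null mean N, the wild-type littermate mean W, and the new group's mean B. Then N − W estimates G, W − B estimates S, and N − B estimates their sum. Pooling the wild types would contaminate the baseline with S.

5. Find the precision. L does not cancel between crosses. With n litters each contributing m fetuses, a group mean has variance [Var(L) + Var(e)/m]/n. Choose the number of dams accordingly, using pilot variances.

6. Restore the covariates by fitting cross, genotype, sex and litter size, with litter random. Fit each age separately, because S can change sign.

The algebra does not say that S is large. The evidence for that comes from Dio3 on one background, so inspect your own interval for W − B. If it is narrow and near zero, littermates suffice. If S is present, locating its source requires reciprocal crosses or embryo transfer.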